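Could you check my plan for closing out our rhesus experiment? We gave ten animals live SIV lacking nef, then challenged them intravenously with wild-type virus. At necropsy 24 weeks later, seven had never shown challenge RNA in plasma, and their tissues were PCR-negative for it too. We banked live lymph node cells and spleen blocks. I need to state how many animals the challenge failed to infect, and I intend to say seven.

Hold that number, because an infection suppressed months ago can escape PCR. Your vaccine lacks Nef, so use that protein as the marker. Stimulate node cells with Nef peptides unique to the challenge virus, measure T cell cytokines and subtract the medium-only background. Also stain spleen with an antibody specific for wild-type Nef.

Report three groups: overt superinfection, probable controlled or cleared infection (reproducible traces without viraemia), and no evidence of infection. Validation is thin, so include unchallenged vaccinees to check for false positives, and avoid claiming that negative results prove sterilising immunity.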